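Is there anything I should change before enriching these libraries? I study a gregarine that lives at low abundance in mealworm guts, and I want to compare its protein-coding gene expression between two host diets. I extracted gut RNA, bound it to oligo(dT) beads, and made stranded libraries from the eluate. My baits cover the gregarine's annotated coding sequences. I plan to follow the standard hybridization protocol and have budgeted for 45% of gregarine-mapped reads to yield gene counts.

Go ahead as planned. Trouble can arise when a eukaryote is captured from total RNA, where lingering rRNA may cut the countable share to 20-30%. Your oligo(dT) step already selected polyadenylated RNA and removed most rRNA, so 45% is a sensible estimate and nothing needs rebuilding.

Sequence to your count goal divided by (gregarine-mapped fraction × 0.45), plus a cushion for duplicates. Yields vary from lab to lab, so confirm both fractions in a small run of your least infected gut, mapping to both genomes with multimappers kept.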